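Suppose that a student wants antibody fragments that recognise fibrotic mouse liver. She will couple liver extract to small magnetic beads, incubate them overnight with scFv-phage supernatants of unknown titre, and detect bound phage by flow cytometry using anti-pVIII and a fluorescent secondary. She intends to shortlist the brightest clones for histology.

**Why might spinning out the beads before staining mislead her?**

Her clones will differ in phage yield. On beads bearing atherosclerotic rabbit aorta extract, a spin before anti-pVIII raises background and scatter between 10^9 and 10^10 pfu/mL, even when the phage display nothing. If liver beads behave similarly, her shortlist could reward productivity as well as binding.

**Which order of steps should she start with?**

She should put anti-pVIII straight into the bead and phage mixture at 1 µg/mL and leave it for an hour at room temperature. Only then should she spin at 8,000 × g for 10 minutes, wash once in PBS and apply the secondary. In the aorta system, this holds background low and level across 10^8 to 10^10 pfu/mL.

**How will she know that it carries over to liver?**

A different extract may give a different baseline, so she should run scFv-free phage at 10^8, 10^9 and 10^10 pfu/mL. If all three read similarly low, she should average them and send clones with at least twice that geometric mean fluorescence to histology.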